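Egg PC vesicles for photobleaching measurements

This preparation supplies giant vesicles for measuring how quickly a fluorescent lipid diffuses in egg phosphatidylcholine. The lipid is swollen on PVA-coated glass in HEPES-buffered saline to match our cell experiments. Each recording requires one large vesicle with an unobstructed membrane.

Tapping is the customary harvest, but in saline it releases clumps, because vesicles grow as crowded, anchored hemispheres.

1. Apply only about 1.3 µg of lipid per cm², evenly, so that neighbors form apart.
2. After swelling, pipette 200 µl gently back and forth just above the film to free them singly.
3. Avoid knocks, which release clumps, and sonication, which damages vesicles.
4. Examine the transferred sample, and use less lipid if it is clumped.

The evidence is qualitative and limited to DOPC, so compare tapped and pipetted egg PC preparations.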